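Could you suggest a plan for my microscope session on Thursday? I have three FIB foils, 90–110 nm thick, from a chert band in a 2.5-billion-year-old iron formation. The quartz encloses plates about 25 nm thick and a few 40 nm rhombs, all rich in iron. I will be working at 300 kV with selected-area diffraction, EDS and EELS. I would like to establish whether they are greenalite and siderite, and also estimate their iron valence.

Reserve one foil for valence, using a defocused probe, because you will deliberately amorphize quartz in the others. Left crystalline, it swamps the inclusions and creates double-diffraction spots that survive subtraction of its own reflections.

Photograph the textures, calibrate on fresh quartz and begin with a grain you can lose. Quartz generally succumbs first, but nobody can give you an established dose.

Take one pattern, then bathe the full selected area in an ordinary imaging beam. Tighten it gradually if needed, staying short of full focus. **Collect your indexing patterns only after the quartz spots have become a halo near 4 Å.** Repeat the exposure if tilting brings them back.

On several edge-on plates, seek the roughly 23 Å superlattice together with 7.2 Å layers, which alone are ambiguous. For the rhombs, look for 3.59, 2.79, 2.35 and 1.73 Å.

Distrust grains whose spots shift or that gain reflections at the original tilt. Use foil-spanning grains for EDS silicon ratios, and for low-dose nanobeam diffraction should your targets fade alongside the quartz.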